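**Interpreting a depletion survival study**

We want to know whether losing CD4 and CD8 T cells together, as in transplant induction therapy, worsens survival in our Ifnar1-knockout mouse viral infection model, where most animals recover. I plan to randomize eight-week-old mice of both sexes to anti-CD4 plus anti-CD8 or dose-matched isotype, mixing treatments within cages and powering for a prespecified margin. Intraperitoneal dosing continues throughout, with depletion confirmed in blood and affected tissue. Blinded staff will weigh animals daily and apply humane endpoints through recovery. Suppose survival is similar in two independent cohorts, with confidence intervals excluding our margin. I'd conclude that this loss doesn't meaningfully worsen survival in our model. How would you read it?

The first thing that could produce a false null is depletion failing to keep pace with infection. Activated T cells can divide roughly three times a day, so a small surviving population could expand several hundredfold in three days, particularly with the high antigen loads likely in Ifnar1 knockouts. However, typical depleting doses persist for days, you keep dosing, and you confirm depletion in the affected tissue as well as blood. Accelerated clearance by anti-rat antibodies is also unlikely to matter, since that response largely needs the CD4 help you are removing.

Timing could also mislead if depleted mice died after observation ended. Controls might recover within roughly two weeks while depleted animals decline more slowly, but daily weighing through recovery should reveal that divergence. Virus could persist in mice that look well, although that bears on clearance, which you aren't claiming is normal. Extra shedding from depleted cagemates is unlikely to erase a difference either, because that exposure should be small beside the virus already replicating in each control.

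Removing both subsets could eliminate protection and immunopathology together, with the effects cancelling. That would undermine a claim that T cells play no role, but you are asking about the net effect of losing both, which is exactly what you measure. Nor does high control survival create a ceiling problem, since it leaves little room to detect benefit but plenty to detect harm. Confidence intervals excluding your prespecified margin then provide positive evidence against harm of that size.

I would go ahead as planned and read the result as you do. Given those outcomes, I would be fairly confident that combined CD4 and CD8 depletion carries little risk of worsening survival by more than your margin in this model over the period observed.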